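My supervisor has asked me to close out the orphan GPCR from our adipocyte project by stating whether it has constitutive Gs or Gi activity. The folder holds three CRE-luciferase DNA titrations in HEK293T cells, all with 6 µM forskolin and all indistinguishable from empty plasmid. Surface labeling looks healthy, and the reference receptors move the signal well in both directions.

I can't call it inactive yet. Gs and Gi could be offsetting each other at every dose, however much range the reporter has.

I'll retitrate, starting with 0, 5 and 50 µM forskolin and dividing by treatment-matched vector. Stimulation should show best at the bottom and inhibition at the top. Precedent for such a flip is slim, so I also need each arm alone at submaximal forskolin. Pertussis toxin should uncover any Gs-driven rise, and Gαs/olf knockout any Gi-driven fall, provided forskolin still works there. Meanwhile, I'll record only that the net signal was unchanged at 6 µM.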